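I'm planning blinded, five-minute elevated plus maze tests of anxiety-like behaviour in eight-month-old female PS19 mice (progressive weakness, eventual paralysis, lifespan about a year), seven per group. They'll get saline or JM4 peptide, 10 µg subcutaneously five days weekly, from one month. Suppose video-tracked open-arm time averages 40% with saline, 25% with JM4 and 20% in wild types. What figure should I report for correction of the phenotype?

The elevated plus maze sets a mouse's urge to explore against its aversion to exposed places. Wild types stay mostly in the closed arms, so extra open-arm time in a tau model is read as reduced anxiety-like behaviour or disinhibition. Correction is the fraction of the gap between untreated transgenics and wild types that treatment closes.

Because the mouse has to walk to express a preference, it is natural to wonder about weakness in PS19 animals. The maze only asks for five minutes of walking on a level surface, though, and a slower mouse can still divide its time in the same proportions. To create this result, weakness would have to leave several saline mice stranded on the open arms. That takes advanced disability, which is unlikely in most females at eight months with a lifespan of about a year, and it would be obvious in the tracks you are already recording. Milder weakness would, if anything, tend to keep mice resting in the closed arms, whereas your saline group spends twice as long in the open as wild types. Mobility is therefore an unlikely explanation for these values.

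The untreated excess is 40 − 20 = 20 percentage points, and JM4 removes 40 − 25 = 15 of them. **The figure to report is 15/20, or 75% correction.** The 37.5% fall relative to saline is a different quantity, because it ignores the wild-type baseline.

With seven mice per group, the estimate will be imprecise, so give the individual values and a confidence interval, and test JM4 directly against saline. Suitable wording would be: "JM4 reduced open-arm time from 40% to 25%, compared with 20% in wild types, correcting about 75% of the elevated plus maze phenotype."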